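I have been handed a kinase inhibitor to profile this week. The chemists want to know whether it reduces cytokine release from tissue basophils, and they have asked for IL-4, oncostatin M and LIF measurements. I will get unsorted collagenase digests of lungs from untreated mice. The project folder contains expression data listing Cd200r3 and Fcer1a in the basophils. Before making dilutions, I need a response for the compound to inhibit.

I should stimulate with anti-FcεRIα (MAR-1) at 1 µg/mL and harvest at 3 hours. That ought to induce all three cytokines without priming. Anti-CD200R3 (Ba13) looks equally good from the expression data, but at that dose it will probably induce none in these digests, leaving me nothing to inhibit. Waiting 24 hours would raise background and lose the LIF response. Since labs report mixed results, I will first run both antibodies against their isotypes in vehicle alone, and require a clear IL-4 increase before using any compound.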